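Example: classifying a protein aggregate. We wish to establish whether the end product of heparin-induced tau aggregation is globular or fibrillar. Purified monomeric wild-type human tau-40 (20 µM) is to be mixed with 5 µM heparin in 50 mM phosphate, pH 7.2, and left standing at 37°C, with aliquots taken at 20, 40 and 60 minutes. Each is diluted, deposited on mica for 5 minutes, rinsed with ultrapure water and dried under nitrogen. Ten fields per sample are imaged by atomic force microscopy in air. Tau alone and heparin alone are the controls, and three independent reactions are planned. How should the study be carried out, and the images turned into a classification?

Let's imagine we report "globular", with clean controls and three matching reactions, and turn out to be wrong. What did we miss? Neither control tells us whether the reaction has finished. Unseeded, unshaken, full-length wild-type tau with heparin typically needs many hours to days to complete fibril formation. Our last sample comes at one hour, probably in the lag or earliest growth phase, so we would mostly see monomers and small oligomers. That gap is easily large enough to reverse our classification.

Could rinsing and drying hide fibrils instead? They alter dimensions, but tau fibrils generally adhere to mica and survive both, so that is a minor worry.

We should therefore keep the early aliquots as intermediates and add samples at roughly 6 and 24 hours, then 3, 7 and, if needed, 14 days. We include about 1 mM DTT, replenished daily, because intramolecular disulfides slow assembly, and follow thioflavin T fluorescence until it rises and plateaus. We then classify two successive plateau samples, scoring long, continuous filaments of consistent height as fibrillar and particles with aspect ratios near one as globular, and checking by sedimentation how much tau has aggregated. We expect a fibrillar end product, which the one-hour plan would probably misclassify as globular.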